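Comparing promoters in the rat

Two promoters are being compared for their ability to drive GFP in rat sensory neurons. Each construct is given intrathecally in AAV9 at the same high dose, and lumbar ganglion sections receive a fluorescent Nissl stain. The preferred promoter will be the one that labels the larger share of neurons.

Most people would circle Nissl-stained cells and ask which are green. That could penalize the stronger promoter, because very bright neurons can lose their counterstain or be lost altogether. The evidence comes from mice, so check your rats. Search the GFP image for uncircled, nucleated neurons, add those above threshold to both numerator and denominator, and report both percentages, since this adjustment is unvalidated. Also score adjacent hematoxylin and eosin sections blind for mononuclear cells and satellite cell nodules replacing neurons. In damaged ganglia, the percentages describe only survivors.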